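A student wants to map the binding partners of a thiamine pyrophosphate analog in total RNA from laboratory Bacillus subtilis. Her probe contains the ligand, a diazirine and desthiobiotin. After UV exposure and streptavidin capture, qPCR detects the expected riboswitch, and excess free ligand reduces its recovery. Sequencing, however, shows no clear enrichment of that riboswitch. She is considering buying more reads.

**1. What might be hiding the riboswitch?**

The preinstalled tag or its linker may crosslink unrelated RNAs, creating background that extra reads cannot remove.

**2. Doesn't competition exclude that?**

No. It demonstrates target binding, which can coexist with widespread nonspecific capture.

**3. What should she change?**

She should irradiate with a compact alkyne probe and click desthiobiotin azide on afterwards, despite losing about half the material. She should then sequence triplicates against a matched ligand-free probe. Evidence covers only one ligand–riboswitch pair, so she should first confirm improved target-to-housekeeping recovery by RT-qPCR.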